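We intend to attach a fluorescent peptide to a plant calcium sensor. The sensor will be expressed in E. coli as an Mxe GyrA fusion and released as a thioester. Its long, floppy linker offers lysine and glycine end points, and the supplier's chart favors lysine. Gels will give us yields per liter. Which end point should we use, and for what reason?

The lysine sits in a flexible linker, where such fusions often lose about half inside cells. Product equals expression × fraction surviving × fraction released × fraction ligated, so halving survival halves product. Glycine releases well despite its reputation and, on thinner evidence, survives well at 25 °C.

The reason is unsettled: the surrounding sequence could be responsible rather than the residue. The pattern comes from one protein, and labs' results differ. Therefore measure those terms at several sites, comparing glycine with the native residue, and keep whichever yields the most working fluorescent sensor per liter.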